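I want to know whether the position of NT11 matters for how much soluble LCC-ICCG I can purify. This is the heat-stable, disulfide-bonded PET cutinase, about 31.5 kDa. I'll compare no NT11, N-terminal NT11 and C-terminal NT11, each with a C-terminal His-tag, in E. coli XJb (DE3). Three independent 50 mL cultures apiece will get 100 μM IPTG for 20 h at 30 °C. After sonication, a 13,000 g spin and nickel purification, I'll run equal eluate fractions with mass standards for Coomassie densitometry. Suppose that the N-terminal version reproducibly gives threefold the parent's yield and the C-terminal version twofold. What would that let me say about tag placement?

You could say that NT11 raises the yield of soluble, purifiable LCC-ICCG at either end, and that the N-terminal position works better under these conditions, giving about 1.5 times the C-terminal yield. Report the three values for each construct in mg per litre of culture, and compare the two tagged versions directly, since that difference is the evidence for a position effect.

A gel counts protein whether or not it is active, and this enzyme has a disulfide near its C-terminus, so it is reasonable to wonder whether the tag could inflate the yield with misfolded material. For that to reverse the ranking of folded enzyme, over a third of the N-terminal product would have to be misfolded yet soluble, even with the C-terminal product entirely sound. That is unlikely. NT11 is only eleven residues long, the enzyme has a very stable fold, and the parent already carries a C-terminal extension in its His-tag. Badly folded protein also tends to be degraded or to aggregate and pellet in the spin. Any damage peculiar to the C-terminal version would only widen the N-terminal advantage. All three constructs share the same cytoplasmic conditions for disulfide formation, and your claim concerns soluble yield, which you measure directly.

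The comparison itself is fair. Host, induction, lysis and purification are matched, and the independent cultures capture variation between preparations. NT11 adds roughly 4% to the protein's mass, which is far too little to explain a twofold or threefold increase in staining, and it adds the same amount at either end.

For producing this enzyme in XJb (DE3) at 30 °C, choose N-terminal NT11 with the C-terminal His-tag.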